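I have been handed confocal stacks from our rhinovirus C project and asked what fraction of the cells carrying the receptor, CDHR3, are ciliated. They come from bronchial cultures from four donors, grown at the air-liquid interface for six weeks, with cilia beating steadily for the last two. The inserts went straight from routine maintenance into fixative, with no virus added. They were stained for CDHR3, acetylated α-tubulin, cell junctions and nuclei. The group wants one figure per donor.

My first thought is whether I can trust the tufts. By 12 hours after rhinovirus C infection, ciliated cells can lose apical acetylated tubulin while keeping the transcription factor FOXJ1. Counting tufts then puts some of them in the non-ciliated group, so identity has to come from FOXJ1, with cilia recorded separately. CDHR3 also declines in those cells.

But infection causes those changes, and these inserts never received virus. They are also mature, so cells that have yet to grow cilia should be a small minority. Ordinary tuft scoring suits this job, and I do not need another stain.

1. I will code the files to hide the donors and choose fields using only the nuclear channel, so that bright patches of cilia do not attract me.
2. I will confirm that each stack includes the whole apical surface, since a stack that stops short cuts off cilia.
3. I will set the CDHR3 threshold against a staining control and keep it fixed across the batch.
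4. I will mark the CDHR3-positive cells with the tubulin channel hidden, using the junctions to separate neighbors.
5. I will then call each cell ciliated if it has a clear apical tuft, checking in orthogonal views that the tuft belongs to it. Cells I cannot resolve will be listed separately.
6. For each donor, I will divide tufted CDHR3-positive cells by all scorable CDHR3-positive cells, and report the counts with the fraction.

If infected inserts come to me later, I will reconsider. The evidence for lost tufts is limited and other labs' results are mixed, so I would check it by comparing how often FOXJ1-positive cells lack tufts in infected and mock cultures. For today's images, I am going ahead with the tuft count.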